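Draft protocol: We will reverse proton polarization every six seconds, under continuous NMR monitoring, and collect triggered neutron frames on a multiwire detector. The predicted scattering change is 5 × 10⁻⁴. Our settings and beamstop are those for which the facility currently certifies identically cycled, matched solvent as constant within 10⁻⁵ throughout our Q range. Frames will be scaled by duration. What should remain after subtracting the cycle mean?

Comments: A failed reversal would be the first worry, but the NMR will reveal one. A small signal synchronised with acquisition also invites confusion with repeating instrument effects. Multiwire detectors can generate these, faking transmission changes in beam spots and low-Q signals that outlast mean subtraction.

That matters only if the modulation is appreciable beside the signal. The solvent certification covers your exact conditions and limits it to a fiftieth of your prediction. Expect the sample's polarization response plus counting noise, with no blank modulation to subtract.

1. Sum corresponding frames and scale by duration.
2. Subtract the cycle mean at each Q.
3. Extract sine and cosine coefficients, and fit the polarization model.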